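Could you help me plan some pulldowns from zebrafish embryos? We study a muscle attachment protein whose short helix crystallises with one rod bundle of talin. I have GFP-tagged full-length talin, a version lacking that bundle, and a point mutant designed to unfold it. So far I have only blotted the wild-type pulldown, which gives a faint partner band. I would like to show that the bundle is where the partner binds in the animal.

Be prepared for both mutants to recover more partner than wild-type. Talin folds shut and has many similar bundles, so your faint band may be a masked baseline. Below saturation, recovery roughly follows the sum, over all sites, of accessible fraction divided by dissociation constant. Destroying one site can expose others that outweigh it.

1. Map both mutations onto talin's known autoinhibitory contacts. If they adjoin a contact, the protein is mostly closed and other sites are plausible, predict a gain. The point mutant is not automatically safer. Expect loss for a unique site, and unchanged or reduced binding if talin is already open.

2. Delete the partner's helix, or change its most buried hydrophobic residues to alanine. This tests the motif while leaving talin intact.

3. Model the helix against each bundle separately in AlphaFold Multimer, using the structure to join the segments of any interrupted bundle. Rank by low interchain predicted aligned error and agreement among the five top models. Trust the ranking only if a known binder and non-binder separate.

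4. Pull down with short fragments, which escape autoinhibition. Include your bundle, the candidates and a predicted non-binder. A multidomain hit identifies only a region, and a fragment carrying the dimerisation domain may recruit the embryo's own talin.

5. Compare full-length variants in at least three experiments, dividing partner signal by captured bait. Include GFP alone, because fold changes become unstable when wild-type is near background.

If the deletion keeps or gains binding and other fragments bind, infer additional sites without discarding your structure. Confirm that the helix mutant abolishes any gain. Evidence for opening as the cause is thin, so test an independent activating mutation with and without the deletion before claiming it.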